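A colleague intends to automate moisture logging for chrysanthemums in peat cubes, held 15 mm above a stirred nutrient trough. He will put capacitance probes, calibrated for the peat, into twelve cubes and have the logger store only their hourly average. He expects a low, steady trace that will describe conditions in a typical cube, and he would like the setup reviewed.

Store every probe's reading, because the average could blend dry cubes with soaked ones. Peat can hold under 30% water by volume just after transplanting, yet exceed 70% where roots cling together across the gap, probably acting as wicks.

Look underneath regularly without lifting anything, since lifting can make roots stick together. Mark each cube as having no roots in the solution, separate roots or a continuous wet bundle, and put probes in every kind present. Replace the single trace with one per group, giving its share of all cubes and the days since transplanting.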